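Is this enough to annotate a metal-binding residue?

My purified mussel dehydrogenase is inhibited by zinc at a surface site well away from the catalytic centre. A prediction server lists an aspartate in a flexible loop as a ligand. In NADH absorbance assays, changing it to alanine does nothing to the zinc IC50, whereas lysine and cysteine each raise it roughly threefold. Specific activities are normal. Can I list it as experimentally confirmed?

No. Annotate it as "side chain not required for inhibition; predicted contact doubtful". Small shifts like yours can arise outside the binding site, through lysine's charge or a new bond to cysteine, so they don't cancel the alanine result. A real ligand is occasionally dispensable, but the server may simply have misplaced that loop.

Inspect alternative loop conformations, assay alanine mutants of the other candidates, and try for a structure with zinc bound. Reports on this pattern disagree, so check the actual aspartate-to-zinc distance in your enzyme before upgrading the annotation.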